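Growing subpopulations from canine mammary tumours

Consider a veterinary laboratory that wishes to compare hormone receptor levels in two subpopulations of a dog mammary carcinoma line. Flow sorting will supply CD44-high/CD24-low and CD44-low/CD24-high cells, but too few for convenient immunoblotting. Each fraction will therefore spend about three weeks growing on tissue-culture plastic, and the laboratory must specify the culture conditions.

A blot describes the cells present at harvest, so the medium must preserve both populations until then. Serum-free mammosphere medium is tempting because it enriches stem-like cells in suspension. In attached cultures of the human line HMLER, however, it leaves the stem-like fraction mixed with epithelial cells within two weeks, and the non-stem fraction dies. Both persist for about a month in complete medium with serum. Laboratories differ in their results, and the effect is not established in canine cells, which need their own test.

Begin with highly pure fractions and record their viability, morphology and CD44/CD24 profiles. Culture each attached for 14 days in every candidate medium, including DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Compare the cultures with the starting records, and check the markers again at harvest, using unsorted cells to place the gates.

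The laboratory should start with this complete medium and retain it if both fractions remain viable and distinct. If every candidate fails, it should prepare lysates soon after sorting.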